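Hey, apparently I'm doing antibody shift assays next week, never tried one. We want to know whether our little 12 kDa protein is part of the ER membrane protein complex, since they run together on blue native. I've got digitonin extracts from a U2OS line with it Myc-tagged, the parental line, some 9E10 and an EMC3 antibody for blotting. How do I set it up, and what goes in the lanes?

You'll add 9E10 to the extract, run it on blue native and blot for EMC3. If your tagged protein is in the complex, the bound antibody adds about 150 kDa and moves the EMC3 band upwards, or further still if it bridges two complexes. If they merely run together, EMC3 stays put.

Use about 20 µg of cleared extract per lane in 15 to 20 µL, keeping digitonin near 1% and salt around 50 mM. Add purified antibody, match the buffer volume across tubes, and leave on ice for an hour. Spin at 20,000 g for 10 minutes, then add glycerol to 5% and Coomassie G-250 to 0.25%. Add the dye last because it can interfere with binding, and avoid reducing agents and heat. Run a cold 3 to 12% gel, switching to light blue cathode buffer a third of the way down, then transfer to PVDF and destain with methanol before blocking.

For the lanes, load native markers, then tagged extract with no antibody, with 0.2, 1 and 3 µg of 9E10, and with 3 µg of irrelevant mouse IgG1. Follow with parental extract with and without 3 µg of 9E10, and finally 9E10 alone. That last lane reveals whether your secondary detects the added IgG, which can look just like a shift. If your EMC3 antibody is rabbit, use a secondary cross-adsorbed against mouse. If it's mouse, label it directly.

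A convincing shift appears only in tagged extract with 9E10 and increases with dose. A partial shift is reasonable if untagged protein is still present or only some complexes contain it. If the band fades without reappearing higher up, you may be making large immune complexes, so check the pellet or try Fab fragments.

No shift is inconclusive, since the tag could be buried. In that case, move it to the other terminus, or immunoprecipitate the EMC from digitonin extract and blot for Myc, using a Tricine gel and 0.2 µm membrane to retain your small protein.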